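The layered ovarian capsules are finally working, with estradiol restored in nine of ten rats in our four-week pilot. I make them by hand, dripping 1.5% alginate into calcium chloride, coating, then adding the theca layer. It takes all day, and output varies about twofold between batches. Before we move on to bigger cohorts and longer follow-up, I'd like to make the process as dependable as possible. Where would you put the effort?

I'd put the effort into the cells going in, then droplet size, but check that output lasts before scaling up. Estradiol from coated, calcium-gelled capsules may fall from around day 40 to 60, possibly through calcification, despite viable cells and steady progesterone, FSH and LH. This varies between labs, so measure estradiol weekly through day 90 in any remaining pilot rats and stain explants for mineral. Gelling with strontium chloride may prevent the fall, so consider a small strontium group alongside calcium.

Primary cell preparations are the likeliest source of twofold variation, so fix donor age, priming, time in culture, viable cell density and the granulosa to theca ratio.

Next, replace hand dripping with a syringe pump at a fixed needle size, height and flow, starting around 10 mL/h. Load small volumes so cells cannot settle. An electrostatic generator is faster, but smaller capsules would need revalidating. Reserve one alginate lot, and move capsules between timed baths in a strainer, which evens out coating and shortens the day.

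To locate the variation, record diameter, DNA per capsule and 48-hour estradiol with FSH and LH for your next few batches, alongside unencapsulated cells from each preparation. If free cells and capsules vary together, work on the isolation. If only capsules vary, look at loading and coating. If androstenedione rescues a weak batch, suspect the theca layer.

Set release limits from your successful batches, dose by measured secretion and spread each batch across treatment groups. Calcium alginate can also weaken over months, but I would only consider adding 1 mM barium to the gelling bath if later explants show swelling or breakage.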